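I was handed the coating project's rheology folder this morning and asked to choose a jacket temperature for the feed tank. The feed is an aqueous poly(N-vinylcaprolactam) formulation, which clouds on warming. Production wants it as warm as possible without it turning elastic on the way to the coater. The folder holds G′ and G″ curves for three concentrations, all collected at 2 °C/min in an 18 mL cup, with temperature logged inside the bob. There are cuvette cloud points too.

The sensor sits inside the bob, and that catches my eye. If heat reaches it through the feed, it could be cooler than the feed throughout the ramp. A 30-second delay at this speed would put every onset 1 °C low, and I would give away operating range. Subtracting the customary allowance for sample lag would compound that.

This mechanism is only plausible, and other groups' experience is mixed, so I need direct evidence. I'll request 0.2, 0.5, 1 and 2 °C/min for each concentration, with new liquid every time and a thermocouple in it. That will show which way the onset travels. I'll design only from the slow end, where it stays put.

The cloud points are no shortcut. Their response to heating rate needn't match the rheometer's, and G′ can start climbing in a pre-gel state before gelation or haze. That early elasticity is exactly what production wants to avoid.

I'll therefore set the jacket below the lowest plateau onset, probably that of the richest feed, leaving room for measurement uncertainty and controller swings.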